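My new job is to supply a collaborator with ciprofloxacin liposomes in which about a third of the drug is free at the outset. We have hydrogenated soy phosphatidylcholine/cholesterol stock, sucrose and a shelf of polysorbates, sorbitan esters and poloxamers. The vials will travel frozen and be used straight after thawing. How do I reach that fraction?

I'm choosing among related additives for something that must pass through ice. Family resemblance and performance in liquid are poor guides to surviving that passage, and leakage along the way shifts the final composition. If I titrate before freezing, I could ship too much free drug, or clumps.

Sucrose won't make the whole shelf usable. Polysorbate 80 agglomerates these liposomes, whereas polysorbate 20 and Brij 30 don't, and the difference is unexplained. Brij 30 frees only about a fifth, so I'll pilot polysorbate 20 at 0.15%, 0.2% and 0.25%, with 12.5 mg/mL drug and 90 mg/mL sucrose. After thirty minutes' equilibration I'll freeze in liquid nitrogen, thaw, reject anything that clouds, and choose by free drug after thawing. I'll also warn the collaborator that surfactant mainly supplies the burst, and that the rest will probably release at around half the unfrozen rate.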